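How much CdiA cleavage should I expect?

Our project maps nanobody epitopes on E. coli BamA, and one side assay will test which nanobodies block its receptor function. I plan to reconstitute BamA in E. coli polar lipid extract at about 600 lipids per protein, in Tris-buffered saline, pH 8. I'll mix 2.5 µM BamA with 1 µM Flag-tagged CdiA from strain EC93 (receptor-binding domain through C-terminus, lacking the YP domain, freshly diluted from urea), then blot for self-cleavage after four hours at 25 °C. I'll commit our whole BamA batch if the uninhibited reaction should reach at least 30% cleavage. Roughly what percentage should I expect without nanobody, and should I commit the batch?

The amounts are adequate on paper. At 600 lipids per protein, 2.5 µM BamA brings 1.5 mM lipid. If half the receptor faces outward, about 1.25 µM is available to 1 µM CdiA, enough to permit 30% cleavage given tight binding. Tris at pH 8 is reasonable for self-cleavage, a small Flag tag is unlikely to interfere, and well-diluted urea should not unfold BamA. The missing YP domain mainly concerns presentation on the producing cell, while the receptor-binding and downstream regions are retained.

Binding, however, is only the first step. CdiA leaving urea must fold, engage the membrane and reach a cleavage-competent conformation before it aggregates. Four hours helps only if the protein remains competent for that long. The yield therefore depends on the bilayer as well as the receptor.

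The lipid extract is intended as a neutral, native support, but it is roughly two-thirds phosphatidylethanolamine, with phosphatidylglycerol and cardiolipin making up the rest. Such bilayers present a substantial kinetic barrier to the insertion of outer membrane proteins from urea, compared with thin phosphatidylcholine membranes or micelles. The extract also essentially lacks lipopolysaccharide, which forms the surface that CdiA normally meets and surrounds the BamA loops it recognises. BamA could thus be properly folded, and even bind CdiA, while supporting little productive insertion. Its own folding activity is not an assured remedy, since CdiA uses it as a receptor and the partner lipoproteins are absent. These considerations favour a low yield, although they cannot fix an exact figure. A faint cleavage band would leave little range for measuring nanobody inhibition.

Expect roughly 5% cleavage without nanobody, with a plausible range from undetectable to 15%. This is a mechanistic estimate, with poor CdiA insertion and folding in this lipid as the main risk, and the chance of reaching 30% is about one in five. Do not commit the BamA batch.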